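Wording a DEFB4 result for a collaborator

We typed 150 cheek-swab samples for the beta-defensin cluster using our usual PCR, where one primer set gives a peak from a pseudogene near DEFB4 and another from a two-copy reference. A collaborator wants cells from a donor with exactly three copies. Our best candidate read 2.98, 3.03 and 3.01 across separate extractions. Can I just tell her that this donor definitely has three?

Best answer: Tell her "3 detected, 4 not excluded." Three is the likeliest count, but a donor with four would give those same readings if one copy carried a variant that blocked a primer. Such variants are especially plausible in pseudogenes, and every fresh extraction would contain the same one.

Since she needs an exact count, test this donor by multiplex ligation-dependent probe amplification across the cluster's functional genes. If those probes also give three, call it confirmed. If they consistently give four, suspect dropout in your PCR and test another candidate.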